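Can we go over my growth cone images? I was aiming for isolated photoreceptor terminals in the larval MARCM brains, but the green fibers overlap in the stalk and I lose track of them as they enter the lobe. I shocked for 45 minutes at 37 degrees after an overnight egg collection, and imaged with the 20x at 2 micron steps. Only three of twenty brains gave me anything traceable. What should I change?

Make fewer clones first, since 45 minutes probably labels too many neighboring axons to separate. Try 10, 15 and 20 minutes side by side in a 37 degree water bath, with an unshocked vial to check for leaky FLP. Aim for just a few labeled cells per disc.

Timing matters too, because shocking soon after egg collection gives large clones whose axons travel together. Collect for about four hours, raise at 25 degrees and shock around 72 hours after laying. Go earlier if labeling is faint, since Gal80 takes a day or two to clear. Your current discs will tell you which change matters more: many patches call for a shorter shock, and big patches for a later one.

The imaging is also too coarse. Use a 40x or 63x oil objective, a pinhole of one Airy unit, roughly 0.1 micron pixels and 0.3 to 0.5 micron steps. Mount with spacers, keep the stalk intact and use the 20x to pick sparse specimens.

If you see one thick fiber running deep with no soma in the disc, leave it out, as it is probably Bolwig's nerve from the larval eye. With GMR-Gal4 it can be green despite Gal80 even in unshocked larvae, so judge FLP leakiness by labeled cells in the disc. Should crowding persist, MultiColor FlpOut separates neighbors by color, provided you don't need homozygous mutant clones.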